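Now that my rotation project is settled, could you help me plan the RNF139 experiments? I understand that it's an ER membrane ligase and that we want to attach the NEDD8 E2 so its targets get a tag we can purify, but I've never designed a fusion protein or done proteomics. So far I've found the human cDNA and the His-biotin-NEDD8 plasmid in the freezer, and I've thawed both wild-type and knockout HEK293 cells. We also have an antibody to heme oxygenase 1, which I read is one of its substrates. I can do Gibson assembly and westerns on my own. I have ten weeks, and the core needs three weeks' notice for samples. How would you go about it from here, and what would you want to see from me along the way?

I'd aim first to show that your fusion tags heme oxygenase 1 (HO-1). Membrane-anchored fusions can express yet barely label, while soluble ones may miss substrates recognized within the membrane, so test both for RNF139.

1. In weeks 1 and 2, fuse the E2, UBE2M, to RING-deleted RNF139 and two short, RING-free cytosolic fragments, adding a flexible 15-residue linker and FLAG. Make inactive UBE2M C111S controls. Show me the maps before ordering primers.
2. In weeks 3 and 4, cotransfect knockout cells with tagged NEDD8, adding biotin. Bring me FLAG and NEDD8 blots, and a denaturing pulldown showing HO-1 tagged only by active fusion. Choose constructs by tagging. Don't boil RNF139 samples, because it aggregates.
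3. In week 4, book the core for week 7 and agree on buffers.
4. In weeks 5 and 6, prepare three replicates per working construct and control. If tagging failed, we'll compare wild-type and knockout proteomes instead.
5. In weeks 7 to 10, submit, rank hits with me, and blot the best two.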